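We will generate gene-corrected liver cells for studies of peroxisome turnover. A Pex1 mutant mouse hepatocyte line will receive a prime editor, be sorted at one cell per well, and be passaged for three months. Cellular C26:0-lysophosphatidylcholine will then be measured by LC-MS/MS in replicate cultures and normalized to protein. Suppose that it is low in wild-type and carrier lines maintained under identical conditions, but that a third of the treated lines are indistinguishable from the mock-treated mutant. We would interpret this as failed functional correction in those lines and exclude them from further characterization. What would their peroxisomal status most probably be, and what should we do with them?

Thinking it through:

The question is whether a properly corrected line could still carry mutant levels of this lipid. Stored very long chain fatty acids might linger just after editing, but growth from one cell followed by three months of passaging would dilute them away and leave ample time to rebuild peroxisomal import. Correction of only one allele should also suffice, since Pex1 deficiency is recessive and your carrier line reads low.

Could the culture conditions keep the marker high? Serum supplies lipids, but the wild-type and carrier cells handle the same medium successfully. Replicate cultures and protein normalization make a sampling accident unlikely, provided the mock-treated mutant is clearly separated from those controls. Individual clones can drift in fatty acid elongation or chromosome number, yet it would be surprising for that to mimic the mutant level in a third of the lines. Editing that continued after sorting could produce a mixed clone, although one that reads fully mutant would probably contain mostly uncorrected cells anyway.

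That leaves the ordinary explanation. Prime editing is incomplete, so a third of clones having no productive edit is entirely plausible. The marker reflects peroxisomal beta-oxidation, which depends on the matrix protein import that PEX1 supports, making it a suitable test of the function you want restored.

Those lines most probably remain PEX1 deficient, with poorly importing peroxisomes or membrane remnants and impaired very long chain fatty acid oxidation, much like the parent. I am quite confident of that reading. Exclude them as functionally uncorrected, as you planned, and carry on characterizing the lines whose levels have normalized.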